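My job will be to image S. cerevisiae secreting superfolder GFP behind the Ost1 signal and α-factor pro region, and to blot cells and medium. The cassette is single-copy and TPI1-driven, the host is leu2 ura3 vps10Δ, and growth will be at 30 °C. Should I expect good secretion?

Two elements here address one obstacle, and a redundant element can cost more than it gives. The pro region mainly rescues this GFP's posttranslational ER entry, which cotranslational Ost1 makes unnecessary. In wild-type cells, the hybrid can yield less than Ost1 alone despite quicker ER exit, because more is diverted to the vacuole.

That diversion needs the sorting receptor Vps10, however, and this host has no gene for it. The route behind the penalty is closed, so I have no reason to rebuild.

I expect plentiful GFP in the medium and little in vacuoles. Leader performance is uneven between labs and proteins, and the planned blot will check my prediction. I will use the hybrid as supplied and read yield and band size as usual.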